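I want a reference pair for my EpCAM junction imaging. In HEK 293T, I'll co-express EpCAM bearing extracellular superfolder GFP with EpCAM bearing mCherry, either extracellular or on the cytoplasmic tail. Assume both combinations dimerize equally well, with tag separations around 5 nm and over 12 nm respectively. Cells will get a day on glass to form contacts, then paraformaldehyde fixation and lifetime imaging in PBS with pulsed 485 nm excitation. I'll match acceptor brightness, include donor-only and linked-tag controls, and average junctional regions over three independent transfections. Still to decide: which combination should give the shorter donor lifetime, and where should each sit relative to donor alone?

Let's start with what shortens the donor lifetime, which here is energy transfer to nearby mCherry. With a Förster radius of roughly 5 nm, we get about 50% transfer at 5 nm and under 1% beyond 12 nm. Donor-only dimers and immature mCherry will dilute the average effect.

Could fixation hide it? Paraformaldehyde can shift lifetimes somewhat, but our identically fixed donor-only cells share that shift, and the linked tags show whether transfer survives. Crosslinking is unlikely to pull dimers apart, and dimers within one membrane do not need intact contacts between cells.

What would we see without dimers? Crowding at junctions could give some transfer between extracellular tags, so shortening alone would not prove binding, especially between cells. For a reference pair, that only adds to the expected contrast, because the membrane and ectodomain keep cytoplasmic acceptors too distant to contribute much.

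We should therefore see the shorter lifetime with both tags extracellular, clearly below donor alone, perhaps by a few tenths of a nanosecond as a rough estimate. The cytoplasmic mCherry combination should sit at or barely below donor alone, despite dimerizing equally well. That gives us a suitable positive and negative pair.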